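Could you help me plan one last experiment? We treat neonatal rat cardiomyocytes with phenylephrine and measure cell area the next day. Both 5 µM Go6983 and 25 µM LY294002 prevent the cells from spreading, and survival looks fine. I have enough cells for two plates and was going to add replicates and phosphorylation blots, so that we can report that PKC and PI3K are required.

Spend those plates on independent perturbations. Cardiomyocytes are rich in L-type calcium channels, which both your drugs reportedly affect. That common action could give you perfect replicates, healthy cells and convincing blots even if spreading needed neither kinase.

1. Give each drug a chemically unrelated partner. Use wortmannin, at no more than 1 µM, for PI3K and a pseudosubstrate peptide for PKC. If space runs out, drop a pathway and keep the pairing.
2. Test nifedipine and diltiazem individually.
3. Run dose series with and without phenylephrine. Be suspicious if stopping spreading takes far more drug than suppressing phosphorylation.
4. Apply PMA alone to ask whether activating conventional and novel PKCs is sufficient.
5. Verify that any ineffective inhibitor stayed active overnight. In particular, replenish wortmannin and check phospho-Akt.

Report a requirement where the partners agree. Where the partner inhibits the kinase but permits spreading, your first hit was probably off-target. Treat the channel explanation as provisional until you have knocked the channel down and checked whether your original drugs reduce calcium entry.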